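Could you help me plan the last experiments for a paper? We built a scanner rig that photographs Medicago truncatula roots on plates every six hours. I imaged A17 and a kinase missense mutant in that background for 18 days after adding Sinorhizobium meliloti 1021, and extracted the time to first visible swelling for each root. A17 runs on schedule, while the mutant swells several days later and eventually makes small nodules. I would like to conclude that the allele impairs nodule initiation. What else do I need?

Repeat the imaging with Sinorhizobium medicae WSM419 alongside 1021 before you name a stage. Strain 1021 is a suboptimal partner for A17, and such a partner can make a weak allele seem to fail early, concealing what goes wrong later. Your punctual controls do not exclude this, because wild type can keep normal time with either strain. More plates or more frequent scans would only measure the same pairing more precisely.

1. Run both genotypes with both strains together, at equal inoculum density, and randomize their scanner positions. Add a null allele if you have one.

2. On companion plates, use lacZ- or GUS-marked bacteria to examine root hair curls and infection threads near day 3. Threads can be faulty even when swellings arrive on time.

3. Near days 4, 10 and 18, adjusted to A17's pace, count primordia, white nodules and pink nodules separately. Confirm primordia under a microscope, since the scanner can miss them.

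4. Calculate the mutant's lag behind A17 within each strain. Then test whether those lags differ, using a genotype-by-strain interaction. Do likewise for the counts.

5. Grow a matching set in pots. At about three weeks, measure acetylene reduction as nanomoles of ethylene per milligram of nodule per hour. Give the pink proportion too, since a few good nodules can coexist with many white ones.

6. At about four weeks, section pink WSM419 nodules and look for too few uninfected cells, disorganized symbiosomes and excess starch. Weigh dried shoots at about eight weeks.

If the lag appears with both partners, attribute it to the allele under your conditions. If it shrinks or disappears with WSM419, call it strain-dependent and describe whichever defects remain. Evidence for this effect is narrow and its mechanism is unknown, so your own comparison must establish how much it matters for this kinase.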